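When bacteria built to grab a viral envelope protein also collect non-infectious particles lacking it, one might decide that their grip is poor. In fact, the stripped particles are unusually sticky, probably through sugar binding, and make specific capture look smaller.

Light-driven disinfection can be shortchanged too. Uncoated rough plastic takes bacteria out of water, probably by adhesion, so subtracting its effect understates what a photosensitive coating kills. In each case, the reference pushes the reading the same way as the treatment.

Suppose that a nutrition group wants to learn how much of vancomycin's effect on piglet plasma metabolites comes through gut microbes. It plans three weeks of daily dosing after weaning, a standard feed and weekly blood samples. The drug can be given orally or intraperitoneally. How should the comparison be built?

Injected piglets are the obvious reference, but they could be as active as the stripped particles or bare plastic. In rats, repeated intraperitoneal vancomycin lowers secondary bile acids and hippuric acid, possibly after entering the gut in bile. If pigs respond similarly, subtraction could undervalue the microbes.

Here the background may be a true microbial effect, so test for one. Give each route a vehicle group, and measure faecal drug and community composition weekly. In rats, rising taurine-conjugated primary bile acids indicate gut exposure more selectively than hippuric acid does, but pigs need their own verification. If injected piglets resemble oral ones, with repeated falls in several secondary bile acids, reject them as the systemic baseline.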